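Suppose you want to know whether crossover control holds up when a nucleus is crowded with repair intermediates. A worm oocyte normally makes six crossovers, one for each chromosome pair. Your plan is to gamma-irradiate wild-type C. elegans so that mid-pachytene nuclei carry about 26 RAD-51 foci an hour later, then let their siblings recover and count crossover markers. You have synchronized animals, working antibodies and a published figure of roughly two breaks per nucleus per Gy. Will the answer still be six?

Most people would divide 26 by two and give 13 Gy. But that produces only about 14 foci, including those already there. If you then saw six crossovers, you would be claiming that the system withstood a load you never delivered.

Remember that each Gy adds only about 0.7 foci, a third of what the break yield promises. That yield comes from mammalian cells and low-dose crossover markers. Perhaps fewer breaks form, or perhaps some are mended quickly or without RAD-51. We don't know, so call what you count foci.

Here is how you choose the dose. Take your target, subtract five and divide by 0.7. For 26, you get 30 Gy. Don't trust that line far outside 10 to 30 Gy. It also comes from a single lab, and others have had mixed results, so try it on your own worms first.

Take animals 22 to 24 hours beyond L4, give them 0, 10, 20, 30 or 45 Gy, and fix after an hour. You want at least six gonads at each dose, spread over two biological replicates. Collect stacks in 0.2 micrometer steps and deconvolve them. Stay in mid-pachytene, because later nuclei show fewer foci, and ignore the blazing apoptotic ones. When foci run together, divide the track's length by the average width of one focus. Now interpolate to 26 and confirm with another batch. If your crossover marker needs a tagged strain, calibrate in that strain.

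Why not give 60 Gy to be safe? Because you would change where the intermediates lie. Trace the axes and cut each into thirds. Ordinarily, about four foci in five sit in the outer thirds. That pattern survives 30 Gy, but by 60 it has essentially vanished, and you could no longer separate an effect of number from one of position. Once you have verified both, go and count your crossovers.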